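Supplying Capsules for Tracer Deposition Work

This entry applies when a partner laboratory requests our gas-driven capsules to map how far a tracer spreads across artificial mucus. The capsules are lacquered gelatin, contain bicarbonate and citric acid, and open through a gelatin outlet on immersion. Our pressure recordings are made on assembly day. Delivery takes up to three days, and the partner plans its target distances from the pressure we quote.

1. Use undried citric acid monohydrate. Its water speeds gas production. Drying gives the wet outlet longer to soften, which probably explains why burst pressure falls by over half.
2. Assemble and heat-seal in foil at 15–19% relative humidity, because dry air limits reaction in transit.
3. Ship at room temperature without desiccant, so that shells do not turn brittle.
4. If dried acid is required, enteric-coat the body and outlet and specify 30 minutes in simulated gastric fluid first, so that pressure builds behind protected gelatin.
5. Quote pressures from capsules stored equally long, because this guidance rests on limited evidence.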